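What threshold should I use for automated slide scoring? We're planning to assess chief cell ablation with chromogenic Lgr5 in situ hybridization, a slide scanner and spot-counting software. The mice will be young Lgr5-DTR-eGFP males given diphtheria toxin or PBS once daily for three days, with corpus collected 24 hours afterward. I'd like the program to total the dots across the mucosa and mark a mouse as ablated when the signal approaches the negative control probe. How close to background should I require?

I wouldn't require a return to background at all. On that schedule, a corpus stripped of chief cells can still give a positive Lgr5 in situ signal, because the remaining gland and isthmus cells express the gene. Your software could count every dot correctly and still fail a well-ablated mouse. Switching to qPCR is no solution, as it can show no decrease either.

Have the scanner image gastric intrinsic factor (GIF) staining, and count chief cells directly.

1. Stay with three consecutive daily intraperitoneal doses, at 50 µg/kg, and your PBS group.
2. Keep the 24-hour collection, since GIF is already starting to return by day three.
3. Cut equivalent longitudinal strips along the greater curvature. Give them a night in 4% paraformaldehyde before paraffin embedding, and freeze some unfixed corpus for RNA.
4. Cut serial sections. On one, do antigen retrieval and an overnight GIF incubation, with 1:400 as the starting dilution to optimize for your antibody.
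5. Hide the group names in the image files, outline only glands sectioned from top to bottom, and count GIF+ cells in each.
6. Have the program output 1 − (GIF+ cells per gland ÷ control mean) for every mouse. Call this chief cell depletion, as it doesn't mean that every Lgr5+ cell has gone.
7. Inspect a neighboring H&E section to make sure the cells themselves are lost.

Lgr5 results aren't uniform across labs, so begin with at least three stomachs from each group and compare your spot counts and Lgr5 qPCR with the two stains. An RNA measure that declines with the chief cells can serve as backup. If the chief cells haven't declined, look into genotype, toxin, dosing and timing. If they have disappeared and the dots remain, mark the mouse as ablated on its GIF count.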